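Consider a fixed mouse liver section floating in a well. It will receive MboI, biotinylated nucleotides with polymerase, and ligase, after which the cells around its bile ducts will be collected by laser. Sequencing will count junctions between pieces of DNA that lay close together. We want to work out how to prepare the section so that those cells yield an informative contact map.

Every junction requires two cut ends, so contacts depend on MboI working throughout the tissue. In liver it works poorly beyond about 10 µm, so a sturdy 100 µm section supplies badly digested chromatin. It follows that sections should be 8–10 µm, with strength coming from fixation. After 4 h in 1% paraformaldehyde at 17°C, they endure even an hour of 1.2% SDS at 65°C. This limit is empirical and narrowly tested, so compare MboI digests across thicknesses on a gel. Micrococcal nuclease digests thicker tissue and cannot stand in.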